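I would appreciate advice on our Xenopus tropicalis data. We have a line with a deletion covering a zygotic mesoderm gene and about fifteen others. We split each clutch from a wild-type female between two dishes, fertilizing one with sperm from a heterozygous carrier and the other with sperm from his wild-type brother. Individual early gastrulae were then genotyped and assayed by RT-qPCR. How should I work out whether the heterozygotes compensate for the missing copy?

A hasty verdict would dismiss your comparison as inflated by the large deletion. That risk arises when carrier mothers supply the eggs, whose altered contents can push zygotic expression toward the two-copy level. Your dishes shared eggs from the same wild-type females, so proceed normally. Convert the normalized qPCR values to linear quantities, and divide the heterozygote mean by the control mean within each clutch. Double that ratio and subtract one to get the proportion compensated. Then average across clutches and give a confidence interval.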